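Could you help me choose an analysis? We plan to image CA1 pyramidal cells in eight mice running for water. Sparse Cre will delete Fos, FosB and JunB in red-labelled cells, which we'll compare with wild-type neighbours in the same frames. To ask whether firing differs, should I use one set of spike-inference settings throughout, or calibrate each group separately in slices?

Use the recording design to dismiss the usual worry, running speed: both groups are imaged simultaneously, so they share the same behaviour.

A subtler issue is that you are comparing groups through an indirect signal. If one produces less signal per event, it looks less active than it is. That probably happens when cells are sorted by a Fos reporter. Induced CA1 cells give smaller calcium transients per spike in slices, despite similar kinetics, so equal inferred rates suggest that they fire more, or in another pattern.

But this requires a difference in signal per spike, and your groups are defined by deletion. Cells lacking Fos, FosB and JunB give about the same signal per spike as wild-type cells. Go ahead with one set of settings, and compare the genotypes within each mouse.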